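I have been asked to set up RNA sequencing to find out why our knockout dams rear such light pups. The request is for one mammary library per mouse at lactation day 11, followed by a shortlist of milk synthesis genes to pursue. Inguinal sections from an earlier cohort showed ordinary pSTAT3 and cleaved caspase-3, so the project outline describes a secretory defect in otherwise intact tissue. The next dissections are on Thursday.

A mouse's mammary pairs can regress independently, and the litter's weight reflects all of them together. Those old #4 slides therefore leave open whether the thoracic glands are involuting. If they are, inguinal libraries could send me after minor expression changes while I miss the failing tissue.

I need two libraries per dam, one from #3 and one from #4. On Thursday I will photograph all five pairs, note teat use and pup deaths, and weigh both positions. Left glands go into fixative. Right glands get frozen separately, with muscle trimmed from #3 and the node removed from #4.

Before ordering libraries, I will check each position for alveolar loss with increased pSTAT3 and cleaved caspase-3 and decreased pSTAT5. Wherever that pattern appears, low milk transcripts may simply reflect regression, which changes the shortlist.

My model will include genotype, position and their interaction, with samples paired by dam. The evidence for regional involution is slim, so our line may show none. Staining both positions will tell me whether the outline's premise holds.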